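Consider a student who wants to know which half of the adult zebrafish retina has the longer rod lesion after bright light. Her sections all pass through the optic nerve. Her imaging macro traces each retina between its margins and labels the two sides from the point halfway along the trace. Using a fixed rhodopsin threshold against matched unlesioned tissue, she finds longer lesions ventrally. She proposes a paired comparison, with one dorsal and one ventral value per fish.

Lesions like these form because diffuse light damages rods along a thin horizontal strip near the center of the retina. That strip can be assigned to the wrong half when people divide at the optic nerve, which lies ventrally. Her macro, however, already divides at the middle of the arc. The nerve only identifies the section plane, so her labels describe true halves. She should run the paired comparison as proposed and, if it supports the difference, report that rod lesions extend farther ventrally under her exposure conditions.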